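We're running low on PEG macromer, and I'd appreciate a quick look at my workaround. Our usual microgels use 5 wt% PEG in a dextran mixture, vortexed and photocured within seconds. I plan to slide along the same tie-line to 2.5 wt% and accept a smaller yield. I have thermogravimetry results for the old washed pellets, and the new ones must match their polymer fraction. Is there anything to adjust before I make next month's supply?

Keep 5% and shrink the batch instead, checking it against your old pellets. Sharing a tie-line ensures matching droplets only at equilibrium. Curing seconds after vortexing apparently captures partly intermixed phases, so halving overall PEG should lower pellet polymer fraction, though by less than half. Don't compensate by waiting, which can raise the fraction but risks losing the pellet. Because supporting data are sparse, check your room to economize: make small batches at 2.5, 3.5 and 5%, pack them alike, fit their thermogravimetric fractions linearly with an intercept, and read off the lowest acceptable concentration.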